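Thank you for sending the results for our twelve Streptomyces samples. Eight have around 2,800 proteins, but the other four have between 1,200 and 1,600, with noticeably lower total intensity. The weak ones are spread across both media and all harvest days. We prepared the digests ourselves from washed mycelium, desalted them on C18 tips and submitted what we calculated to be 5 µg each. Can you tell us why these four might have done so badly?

Most likely those four contained less peptide than calculated. Low total intensity with no link to medium or harvest day points to preparation rather than biology.

My first suspect is loss at desalting. Small C18 tips may hold only about 5 µg, and recovery drops if the bed dries or the sample is insufficiently acidified. The next is an overestimate of starting protein, since Streptomyces clumps lyse unevenly and pigments can interfere with assays. Poor digestion or a faulty injection at our end is also possible.

The quickest test is to measure peptide in the remaining desalted material from the four weak and two good samples, ideally with a fluorometric peptide assay. Check also whether the four were processed together. If the readings are low, we can inject proportionally more, or you can desalt retained digest again. If they are normal, we should reinject one and check missed cleavages. Recovery on reinjection would implicate our run, while excess missed cleavages would call for fresh trypsin at pH 8.

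For any repeats, sonicate or bead beat until no clumps remain, acidify digests to below pH 3, keep the tips wet, save the flow-through and quantify after desalting. Please hold these four out of the comparison for now, because normalisation cannot restore their missing proteins.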